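Dear student,

At a glance, you might call a protein unanchored because it fails to enter a detergent layer that collects lipid-anchored ones. But aggregation can hold part of it back, probably by enclosing the lipid, and denaturing it corrects the result.

You might also declare the protein α2δ1 absent from a purified complex because one antibody misses it. An antibody directed elsewhere finds it, possibly because sugars screen only the first site. Both mistakes confuse being undetected with being absent. Now consider your plan.

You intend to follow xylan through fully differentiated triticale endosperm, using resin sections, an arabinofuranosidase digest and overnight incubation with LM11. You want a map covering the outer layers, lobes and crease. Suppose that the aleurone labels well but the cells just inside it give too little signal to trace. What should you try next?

You too depend on one molecular handle, and whatever conceals it will make the whole molecule seem rare. Your handle is the xylan backbone. The digest removes only arabinose, so anything else screening it could put a false gap in your map.

Try alkali. In differentiated oat, the enzyme leaves three or four layers below the aleurone dark, whereas NaOH brings out strong labeling, probably by releasing acetyl groups. Triticale may differ, so keep enzyme-treated neighbors for comparison. After 30 minutes in 2 M urea and a wash, try 0.1 M NaOH for 30–60 minutes. Rinse to neutrality and label. If triticale behaves like oat, the gap should fill.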